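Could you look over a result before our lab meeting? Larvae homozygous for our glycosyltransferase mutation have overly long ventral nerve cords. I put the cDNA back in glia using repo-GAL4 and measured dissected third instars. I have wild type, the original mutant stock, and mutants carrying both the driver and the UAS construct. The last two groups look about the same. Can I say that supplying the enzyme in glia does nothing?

For now, say only that normal length was not restored. repo-GAL4 is a lethal insertion in repo, a gene needed for glial differentiation, and one copy can make an already elongated mutant cord nearly half as long again. Your cDNA could be removing all that extra length. Evidence for this enhancement is limited to one background, so test it in yours.

1. Raise homozygous mutants with one driver copy and no UAS construct (D) alongside fresh rescue larvae (R) and wild type (W). Give D and R the same driver chromosome and any imaging reporter.
2. Exclude Tubby larvae, whose short bodies reduce cord elongation.
3. Calculate the difference in mean length, D − R, with its confidence interval. The fraction rescued is (D − R)/(D − W).
4. If possible, include plain mutants (M) to estimate the driver effect, D − M, and UAS-only mutants to check for leak.

If R is clearly shorter than D, the construct has an effect. It might only be correcting the driver's contribution, so confirm with an independent glial driver before claiming repair of the original defect.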